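A quick look at rats given vancomycin could suggest that gut bacteria contribute little to certain blood metabolites, since oral dosing differs only modestly from a supposedly gut-sparing injection. However, injection also lowers those metabolites, possibly because bile carries some drug into the gut. The general difficulty is that a difference measures an effect fully only when the comparator adds nothing of its own in that direction.

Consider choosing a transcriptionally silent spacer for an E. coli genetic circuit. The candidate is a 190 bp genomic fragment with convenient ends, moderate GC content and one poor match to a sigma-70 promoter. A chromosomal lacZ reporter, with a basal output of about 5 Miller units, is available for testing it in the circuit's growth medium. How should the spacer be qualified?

The empty reporter corresponds to the injected rats, and its basal expression to their unintended response. If the spacer dampens that expression, perhaps by disrupting a cryptic junction promoter, while adding transcription of its own, the two changes can cancel. An active fragment would be certified silent. Whether this spacer does so has to be tested.

Matching the empty reporter therefore settles nothing, however reproducibly. The baseline must be the spacer itself with its promoter inactivated. Search both strands for −10 elements and change the −11 adenine to thymine in each, retaining length and junctions. Assay original, fully mutated and empty constructs together. Reject the original if mutation reproducibly lowers expression, and otherwise record only that the tested elements show no detectable activity towards the reporter in that medium.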